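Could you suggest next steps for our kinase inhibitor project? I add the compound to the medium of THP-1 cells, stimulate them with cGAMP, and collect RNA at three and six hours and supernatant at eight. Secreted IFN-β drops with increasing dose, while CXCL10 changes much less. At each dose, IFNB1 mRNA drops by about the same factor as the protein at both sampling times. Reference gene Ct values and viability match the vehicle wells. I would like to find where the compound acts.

Treat this as reduced interferon gene induction and work through the signaling pathway. A hidden translational shutdown becomes a concern when interferon protein disappears while its mRNA persists, particularly after transfection of G-rich DNA. CXCL10 can keep being made in that state and give false reassurance. Your IFNB1 mRNA falls in step with the protein, so the loss of transcript accounts for the result and polysome gradients are unnecessary.

1. Fit dose-response curves for IFNB1 mRNA and secreted IFN-β across independent experiments, and choose a dose that suppresses both while preserving viability.
2. Collect lysates over the first few hours after cGAMP. Blot for phosphorylated and total STING, TBK1 and IRF3, including unstimulated and vehicle controls.
3. Include a known TBK1 inhibitor to show what a signaling block looks like in your hands.
4. If phosphorylation is intact, examine IRF3 nuclear entry and IFNB1 promoter activity, followed by mRNA decay.

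The weaker effect on CXCL10 is plausible because its promoter integrates several signals, including those from residual interferon. Follow up the earliest step that changes.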